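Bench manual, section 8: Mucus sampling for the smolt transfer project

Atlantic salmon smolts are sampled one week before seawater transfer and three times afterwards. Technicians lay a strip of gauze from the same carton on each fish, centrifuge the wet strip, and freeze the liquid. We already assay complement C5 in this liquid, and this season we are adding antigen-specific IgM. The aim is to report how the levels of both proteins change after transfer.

1. Recheck the collector for every new analyte. Gauze may spare C5 yet retain IgM, and using one carton cannot prevent that.
2. Include wipes as a candidate, since they tend to behave oppositely. Cotton tends to lower both proteins.
3. Portion each scraped mucus sample among filters containing gauze, wipe or no absorbent. The last provides your reference.
4. Centrifuge, assay on one plate, and express each concentration as a percentage of its reference to reveal losses.
5. Assign each protein the material that recovers it well in weak and strong samples, because products vary.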